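A measurement fed by several sources overstates whichever one I name it after. Today's reading supplied two examples.

Some fluorescent voltage sensors are read as a ratio of brightness under two wavelengths. Compartments inside the cell glow under one, probably because they are acidic. Averaging the whole cell assigns their light to the outer membrane and skews the voltage.

Iron oxide particles treated with warm citric acid partly dissolve. Total iron then includes material that barely heats in an alternating magnetic field, so the particles seem more plentiful, and feebler per gram, than they are.

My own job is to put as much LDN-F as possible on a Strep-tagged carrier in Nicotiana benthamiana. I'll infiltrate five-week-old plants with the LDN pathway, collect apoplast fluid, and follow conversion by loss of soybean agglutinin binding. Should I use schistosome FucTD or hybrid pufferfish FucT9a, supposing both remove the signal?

Lost binding is my mixed total. LDN-F contributes, but so do antennae without GalNAc, my equivalent of internal glow or dissolved iron. An apparent tie could conceal a poor producer. The analogy can't say which, but the products are known: FucT9a gives substantial fucosylated terminal GlcNAc and limited LDN-F, while FucTD, like FucTE, gives mostly LDN-F without detectable side product.

I'll take FucTD and verify it, since the evidence covers only one carrier. That means PNGase A release, then mass spectra before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. LDN-F should dominate the survivors, with no fucosylated GlcNAc peak 203 Da below it.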